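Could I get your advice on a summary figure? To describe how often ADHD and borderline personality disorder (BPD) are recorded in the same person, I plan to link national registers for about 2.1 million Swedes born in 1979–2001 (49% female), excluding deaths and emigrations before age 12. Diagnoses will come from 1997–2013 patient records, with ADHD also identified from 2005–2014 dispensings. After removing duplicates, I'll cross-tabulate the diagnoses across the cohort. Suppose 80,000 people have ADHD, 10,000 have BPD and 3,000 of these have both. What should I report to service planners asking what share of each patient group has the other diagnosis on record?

Each share uses the same overlap with a different denominator. Among people with BPD, 3,000 of 10,000, or 30%, have ADHD recorded. Among people with ADHD, 3,000 of 80,000, or 3.75%, have BPD recorded. The eightfold difference simply reflects the sizes of the two groups.

Incomplete observation could matter, since the youngest members were only 12 in 2013 and the oldest members' childhoods predate the records. Lifetime overlap may therefore be appreciably higher. The planners are asking what is on record, however, which the cross-tabulation measures directly.

The pooled figures also reflect the cohort's age and sex mix. BPD is diagnosed mostly in adult women, so a service treating that group would need its own breakdown, but the overall shares remain correct.

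The report should say that, among Swedes born in 1979–2001, 30% of those with recorded BPD also had ADHD on record, while about 3.8% of those with recorded ADHD also had BPD. Two bars labelled with their counts would show this clearly, with a caption specifying patient records from 1997–2013 and ADHD dispensings from 2005–2014.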